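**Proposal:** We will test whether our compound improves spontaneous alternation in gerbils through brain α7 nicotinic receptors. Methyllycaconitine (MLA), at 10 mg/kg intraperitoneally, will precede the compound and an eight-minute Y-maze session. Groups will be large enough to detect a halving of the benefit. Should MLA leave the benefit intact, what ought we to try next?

**Review:** The reflex would be to add animals, but your groups are already sized for a meaningful reduction.

My concern is that the inhibitor starts outside a protected compartment. Limited entry makes whatever is inside look resistant. Acid that breaks up bacterial curli fibres from cultures can fail on gut samples, possibly because surrounding tissue protects them. Here the blood–brain barrier could spare the receptors from MLA, sending you after another mechanism needlessly.

Please treat failure to block as unresolved. In mice, your dose may occupy only about 16% of brain α7 receptors. Published experience is mixed, and gerbils may differ, so measure occupancy next, in about four animals per dose with matching route and timing. Include NS-6740, which reaches about 98% in mice at 10 mg/kg subcutaneously. Repeat the maze with whichever blocker nearly saturates, using a low effective compound dose and a blocker-only control.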